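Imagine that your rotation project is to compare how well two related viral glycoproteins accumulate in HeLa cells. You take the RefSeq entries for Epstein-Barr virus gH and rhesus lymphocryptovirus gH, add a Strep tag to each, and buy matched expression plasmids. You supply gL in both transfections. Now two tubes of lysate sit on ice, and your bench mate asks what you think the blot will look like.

Check each reference against an independently sequenced genome before you predict equal bands. Here, that check should make you answer, "The rhesus band will be much weaker."

Put the RefSeq protein above the long-read version from the same strain, add a few homologues, and read along the columns. Near residue 614, you will find that RefSeq has an extra residue, has lost a cysteine and has gained a proline. Then the alignment carries on normally. This is probably an assembly error, and it severely damages expression. A missing disulfide could explain that, although the mechanism is untested.

Why did your careful matching not protect you? The company built exactly what you requested. And a handful of changes among roughly 700 residues hardly moves an identity score.

So rebuild that segment from the resequenced gene. Express both rhesus versions beside the Epstein-Barr protein, all with gL, and compare unsaturated dilutions normalised to total protein. If that one repair restores expression, you have explained the deficit and measured its size. Only then should you discuss species differences.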